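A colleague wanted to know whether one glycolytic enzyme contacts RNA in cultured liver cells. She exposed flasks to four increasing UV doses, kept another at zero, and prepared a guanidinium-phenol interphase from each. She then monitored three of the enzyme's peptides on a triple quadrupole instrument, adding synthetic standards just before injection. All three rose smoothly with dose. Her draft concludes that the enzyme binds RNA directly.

The dose response does not support that conclusion yet. Higher doses create more crosslinked complexes, and their presence increases recovery of free protein. An enzyme that never touches RNA could therefore climb too. The zero-dose flask misses this background, and standards added at injection cannot correct what happened during extraction.

She should label cells by SILAC and mix each irradiated population equally with oppositely labeled, unexposed cells before lysis. Free enzyme from both populations will then travel together. After monitoring both forms of each peptide, she can calculate the bound share of recovered enzyme as (irradiated − unexposed)/(irradiated + unexposed). A threefold ratio means that just half is bound.

Before adding trypsin, she should also reserve two equal portions, digest one with RNase, and immunoblot both. Attached RNA slows migration, so a binding claim requires a stronger normal-position band after digestion. Nucleolin, β-tubulin, unexposed material, and an RNA stain provide the controls. If the bands match, the recovered enzyme is mostly free, and she needs an independent in-cell assay to settle whether any binds.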